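# Write the shared core first when generating analogues

A SMILES-to-SMILES model trained on randomised, aligned pairs misses most of a series' scaffolds when given canonical inputs. With thousands of samples, expect each input to recover about one known scaffold in twenty. Writing the shared core first raises that to about a fifth, and forcing the decoder to start with that core raises it to nearly a quarter. With beam search, expect core-first inputs to roughly double recall. Write the core first and force it before judging such a model.

Canonical versus core-first is not a like-for-like comparison, because core-first strings are also randomised. The model may copy early tokens and edit later ones, or it may simply recover more scaffolds from randomised strings, which outnumber canonical ones in its training. Forcing the core helps even with identical inputs.

1. Define the core as a substructure query and find it in each ligand.
2. Repeatedly shuffle atoms with RDKit's RenumberAtoms and write SMILES with canonical=False.
3. Keep one string per ligand that opens with the core, confirming this with _smilesAtomOutputOrder. Merely rooting at a core atom can let the string leave the core early.
4. If you control decoding, supply the opening core tokens as already generated. Make sure they do not freeze anything you want varied.
5. Use multinomial sampling, which beats beam search on core-first inputs. A temperature of 1.2 and discarding invalid partial strings are workable choices, though not shown to be better than others.
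6. Generate 5,000 outputs per input if affordable, and expect lower recall from fewer.

Calculate recall as distinct known Bemis–Murcko scaffolds recovered divided by the number known, excluding the input's own scaffold from both. Average over inputs.

These gains hold for ANNalog on a series of orexin-2 antagonists sharing one core. Keep canonical inputs for models trained only on canonical SMILES, where unforced core-first inputs can cost about a third of beam-search recall. That contrast may reflect training format or other differences, such as how training pairs are chosen. If you want to replace the core, check that the fragment you need survives in the outputs; leading with that fragment is the first thing to try.

If you use another model or a very different series, compare recall and core retention for canonical, randomised core-late, core-first and forced-core inputs on a few dozen ligands at equal budget. Keep canonical inputs if they win, and if core-late matches core-first, randomising is enough for unforced runs.

By default, with a model trained on randomised, aligned pairs, write the core first, force it as the prefix and sample generously.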